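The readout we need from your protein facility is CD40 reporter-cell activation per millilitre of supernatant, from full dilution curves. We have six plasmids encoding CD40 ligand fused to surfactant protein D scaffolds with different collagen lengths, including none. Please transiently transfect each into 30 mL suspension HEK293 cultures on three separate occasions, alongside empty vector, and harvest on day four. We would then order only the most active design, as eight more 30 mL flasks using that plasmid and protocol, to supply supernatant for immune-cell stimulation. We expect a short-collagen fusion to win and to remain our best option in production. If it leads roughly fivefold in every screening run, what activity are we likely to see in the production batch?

The quantity to predict is activity per millilitre of day-four supernatant. Between plasmid and readout, the fusion must be expressed, secreted and assembled, remain soluble and intact, and cluster CD40. Collagen length could affect every step, since protein may be retained in cells, clipped, aggregated or left as weakly active trimers. However, the screen measures the net result of all these fates. Whether a design wins through yield or potency does not matter when the supernatant itself is the product.

The next issue is whether production changes any step. A larger vessel could alter aeration and transfection, while purification could remove or enrich particular oligomers. Neither applies here. Eight more 30 mL flasks repeat the screening conditions, and pooling them increases volume while averaging concentration.

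The measurement could mislead if the reporter saturated, but full dilution curves allow comparison at matched responses, and empty vector reveals activity from the conditioned medium itself.

Choosing the best of six can also inflate an estimate, because the winner may have benefited from lucky transfections. That bias matters when the gaps between designs are comparable to the noise. A roughly fivefold lead on each of three separate occasions would put the gap well beyond the variation in that comparison. The same design would be selected almost every time, so little fall from selection bias is expected.

Ordinary batch variation remains. Cell condition can raise or lower all designs together, so a steady ratio does not guarantee a steady absolute titre. Eight flasks prepared together average out flask differences but share that day's effects. The winner's three screening titres give a rough guide to this variation, although a new batch could readily fall somewhat outside their range.

The production batch should therefore show about the same activity per millilitre as the winner's geometric mean in the screen, still roughly five times what the runner-up would give, in about 240 mL before harvest losses. If that lead appears, the eight flasks should be ordered as planned.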